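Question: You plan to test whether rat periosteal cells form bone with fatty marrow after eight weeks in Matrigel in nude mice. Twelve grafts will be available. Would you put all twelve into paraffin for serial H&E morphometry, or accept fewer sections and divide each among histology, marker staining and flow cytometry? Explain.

Model answer: Morphometry classifies by form, so unrelated structures of similar form inflate the result. In virus-infected bacterial cultures, for instance, clumps lacking any biofilm matrix get measured as biofilm. In these grafts, clear vacuoles that are probably leftover gel can imitate adipocytes, and inflammatory cells can imitate marrow. Serial H&E could therefore show "fatty marrow" where there is no fat.

I would divide the grafts. Vacuoles need a perilipin-positive rim, supported by Oil Red O on frozen sections, before being named adipocytes, with known fat processed alongside as a control. Cavities need blood precursors, megakaryocytes and sinusoids, supported by progenitors detected on flow cytometry of fresh tissue, before being named marrow-like.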